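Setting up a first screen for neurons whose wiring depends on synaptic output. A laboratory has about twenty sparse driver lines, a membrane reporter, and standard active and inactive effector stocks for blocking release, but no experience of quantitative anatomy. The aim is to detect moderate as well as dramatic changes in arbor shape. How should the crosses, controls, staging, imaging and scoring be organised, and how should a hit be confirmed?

Cross each driver, combined with the membrane reporter, to active tetanus toxin and to its matched inactive version, in the same genetic background. Add a reporter-only cross and compare both toxin groups with it and with each other, because the inactive construct may retain some activity and can itself shift branching slightly, masking a moderate effect. Pilot two or three lines first, and check that each driver labels identifiable cells while their arbors are growing.

Rear at 25°C with controlled density and timed egg collections. Dissect at one stage, such as wandering third instar or adults aged three to five days, processing all genotypes together. Aim for 10 to 15 animals per genotype, which typically detects changes of roughly 20 to 25% if the standard deviation is about 15 to 20%.

Take confocal stacks with a 40x or 63x oil objective, at about 0.15 to 0.2 µm per pixel and 0.5 µm steps, keeping settings fixed within each line. A neuropil counterstain such as nc82 reveals mistargeting. Trace coded files in Fiji's SNT, measuring length, tip number and territory, with one primary measure chosen beforehand. Score dendrites and axon terminals separately, since opposite changes can cancel. Count animals as replicates, and retrace five cells to check consistency.

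Rank lines by effect size, since twenty comparisons will often give one chance hit. Confirm candidates with fresh crosses, a second driver and an independent block, such as neuronal synaptobrevin RNAi. Try Kir2.1 too, since disrupting vesicle trafficking could affect growth directly. Then use Gal80-ts to separate development from maintenance. Before trusting a negative, verify toxin expression by staining.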